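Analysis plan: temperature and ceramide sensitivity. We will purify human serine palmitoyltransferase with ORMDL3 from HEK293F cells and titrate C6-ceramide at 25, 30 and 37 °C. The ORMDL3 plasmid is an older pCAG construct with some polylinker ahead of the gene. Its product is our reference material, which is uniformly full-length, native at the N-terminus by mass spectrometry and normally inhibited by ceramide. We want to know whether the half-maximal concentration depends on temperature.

Leftover bases ahead of the start codon matter when they alter the product. One 14-nucleotide remnant makes most ORMDL3 apparently shorter at its N-terminus and leaves the purified complex unresponsive to ceramide, which calls for recloning. Our plasmid already gives native, full-length protein with normal regulation, so recloning would add nothing. We will keep it, divide each rate by the vehicle control at the same temperature, and fit inhibition curves with a free lower plateau. We will then compare the half-maximal concentrations and their confidence intervals across independent preparations.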